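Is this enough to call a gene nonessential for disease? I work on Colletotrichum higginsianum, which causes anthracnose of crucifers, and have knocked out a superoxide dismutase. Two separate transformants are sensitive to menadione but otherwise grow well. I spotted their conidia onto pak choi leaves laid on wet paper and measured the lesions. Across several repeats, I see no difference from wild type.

Your result covers detached pak choi only. In Botrytis, a convenient detached leaf can conceal antioxidant defects that other hosts reveal. Whether your fungus behaves similarly is uncertain, so pilot a broader comparison.

Inoculate all strains in parallel on attached pak choi, another susceptible brassica and Arabidopsis. Include detached pak choi to isolate the effect of cutting. Confirm normal germination and use ungerminated spores at one dose. Aim for three runs, five plants per host and at least three spots per plant and strain.

At a scoring time suited to your fungus, subtract droplet area and divide by the wild-type mean for that host and run. Record lesion frequency as well. Fit strain, host and strain × host, accounting for run and plant, and report hosts separately if the interaction holds.

If Arabidopsis reveals a defect, add an RBOHD activation-impaired line. Divide the mutant/wild-type ratio on that line by the same ratio on normal plants. A confidence interval above one implicates the host's oxidative burst, because the mutant gains more than wild type does.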